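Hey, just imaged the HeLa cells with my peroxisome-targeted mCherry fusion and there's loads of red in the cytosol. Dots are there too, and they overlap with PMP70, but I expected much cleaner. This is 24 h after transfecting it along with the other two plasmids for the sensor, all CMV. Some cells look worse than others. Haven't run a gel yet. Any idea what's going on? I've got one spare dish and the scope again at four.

Most likely CMV overexpression is saturating import. The PMP70 overlap shows that targeting works, and variable plasmid uptake would explain the worse cells.

1. At four, image the spare dish live if you can, comparing dim and bright cells without saturating the detector. Cleaner dim cells point to overload.
2. Keep that dish until 48 hours, since import may catch up. Adding 50 µg/mL cycloheximide for a few hours also tests this.
3. If dim cells are equally hazy, lyse the dish afterwards and blot for mCherry to look for clipping, remembering that boiling itself fragments some mCherry. Also check that any PTS1 is at the very C-terminus.

Next time, use five to ten times less of each peroxisome-targeted plasmid, topped up with empty vector. If that's not enough, switch to a PGK promoter.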